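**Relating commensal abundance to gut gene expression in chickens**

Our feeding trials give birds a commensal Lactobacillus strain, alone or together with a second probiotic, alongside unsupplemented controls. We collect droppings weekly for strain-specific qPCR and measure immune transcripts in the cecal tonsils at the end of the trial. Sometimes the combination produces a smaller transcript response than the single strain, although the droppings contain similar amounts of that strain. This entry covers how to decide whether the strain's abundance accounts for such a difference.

Measure the strain in the ceca before proposing that the second probiotic alters its metabolism or suppresses the host. Droppings show what leaves the bird and can conceal a decline in a resident population. This reasoning comes from limited work on mouse gut protists, so the paired samples below must establish whether it holds here.

1. **Collect cecal contents, droppings and tonsil tissue from each bird.** Include controls and single-strain groups. Individual pairing lets you ask which abundance measure follows the response. Chickens empty their ceca only occasionally, so ordinary droppings may represent them poorly.
2. **Extract about 150 mg of each content or droppings sample.** Bead-beat before and after five minutes at 95°C, and record the mass. Uniform lysis keeps extraction differences from resembling abundance differences.
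3. **Run the strain assay against purified amplicon.** Calculate copies/µL as (ng/µL × 6.022 × 10¹⁴)/(660 × amplicon length in base pairs), and dilute from 10⁷ copies downward. Report copies per gram, since target copies need not equal living cells.
4. **Check any other sampling site before relying on it.** Sparse contents may amplify erratically. A fermentation product is also an unsafe proxy, because its concentration can remain high as its producer declines.
5. **Plot expression against cecal and droppings copies separately.** This is the deciding comparison, as it shows whether either measure tracks the tissue response.
6. **Fit expression against cecal copies, treatment and sex, allowing for pen.** A common line supports an abundance explanation. Separation at similar copy numbers suggests a further mechanism.
7. **Match the claim to the samples.** If cecal copies and expression decline together, describe an association, since other mechanisms remain possible. With droppings alone, report a smaller response despite similar shedding and state that cecal abundance was not tested.

Continue the weekly droppings, which remain useful for confirming that the strain is present and for detecting large losses.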